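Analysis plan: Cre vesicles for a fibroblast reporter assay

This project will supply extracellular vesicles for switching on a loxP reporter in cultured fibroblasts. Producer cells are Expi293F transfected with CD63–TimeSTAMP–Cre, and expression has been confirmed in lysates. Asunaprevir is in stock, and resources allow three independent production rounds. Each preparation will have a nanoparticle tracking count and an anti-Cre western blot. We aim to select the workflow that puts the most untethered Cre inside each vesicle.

Production. The default workflow will contain no asunaprevir at any stage, with harvest at about 48 hours. The NS3 linker seems to cut slowly enough to permit sorting. Inhibiting it and washing afterwards yields almost exclusively fusion, even after prolonged warming, so one 3 µM culture will serve only as the uncleaved reference. Unanchored Cre will control for passive loading. If cloning permits, we will add a DnaB mini-intein construct (C1A, S155D), which may load more.

Primary outcome. Workflows will be ranked by free Cre, near 38 kDa, at equal particle numbers, with lysates blotted alongside. Using the fusion near 100 kDa, we will also report free/(free + fusion). That fraction will not decide selection, because poorly loaded vesicles can score highly.

Handling. Cleavage will be considered final at isolation, and batches frozen promptly. Because prior evidence supports only rankings, we will compare aliquots after 0 and 24 hours at 37 °C.

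Confirmation. Protease protection, with and without detergent, will establish luminal location. Delivery will be scored separately at 48 hours, titrating chloroquine around 50 µM while monitoring viability.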